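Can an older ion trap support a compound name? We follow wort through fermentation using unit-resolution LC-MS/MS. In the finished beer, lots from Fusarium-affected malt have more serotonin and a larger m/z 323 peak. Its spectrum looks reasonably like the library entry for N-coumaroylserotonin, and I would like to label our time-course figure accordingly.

Check whether the acyl fragment is 131 or 147 first, which your trap easily resolves. Coumaroylserotonin gives 147. Beer from F. culmorum-infected malt can instead contain an isomer giving cinnamoyl at 131, with the extra oxygen on its amine half. That isomer also accompanies serotonin and has a broadly similar spectrum, so your observations fit both. Add authentic coumaroylserotonin to an extract: a separate peak with a different acyl ion rules out your label. How widely the isomer occurs is unknown, and its amine structure remains unconfirmed.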